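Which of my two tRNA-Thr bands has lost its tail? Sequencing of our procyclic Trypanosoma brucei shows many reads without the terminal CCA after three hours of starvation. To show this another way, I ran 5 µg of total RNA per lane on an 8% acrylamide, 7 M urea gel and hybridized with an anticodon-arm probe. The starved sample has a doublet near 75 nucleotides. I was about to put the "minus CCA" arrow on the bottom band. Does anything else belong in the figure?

Put the arrow provisionally on the top band, then confirm it with CCA-adding enzyme. Under your conditions, tailless T. brucei tRNA-Thr migrates more slowly than the mature form, although it is about 4% shorter. Folding that survives the urea might be responsible, but the cause is unsettled.

Incubate starved RNA with the enzyme, ATP and CTP, and run it beside a no-enzyme reaction and fed RNA. Restoring the tail should move the top band down to the mature position. That pair of reactions is the most useful addition to your figure, because it ties a band to its 3′ end, which a ladder cannot do.

Readers may suspect a charged tRNA or a precursor. Show that the band survives mild alkaline treatment and does not hybridize to leader or trailer probes. Also include a refed sample, in which the band should fade quickly as tailless reads fall.

When the enzyme test, sequencing and time course agree, report the trimmed fraction as top signal divided by the sum of top and bottom signals.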